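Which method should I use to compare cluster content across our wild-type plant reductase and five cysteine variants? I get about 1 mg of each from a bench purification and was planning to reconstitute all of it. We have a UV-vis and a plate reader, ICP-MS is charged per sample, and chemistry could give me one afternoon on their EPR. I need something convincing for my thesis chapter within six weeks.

I'd use UV-vis plus colorimetric iron and sulfide assays, both before and after reconstitution. Don't reconstitute everything, because that can refill weakened sites and erase the differences you want. Bench purification can itself damage clusters, so run wild type alongside every batch and work quickly and cold.

Split each prep in half. Scan from 250 to 700 nm, compare the cluster band with the 280 nm peak, and recover the sample. Measure iron with ferene or ferrozine in the plate reader, and sulfide by methylene blue, developed in capped tubes. About 1 nmol of protein per replicate is a reasonable start, or 50 µg for a 50 kDa protein. Desalt reconstituted samples thoroughly, include buffer blanks and use one protein assay throughout.

Spend week one practicing on wild type, then three weeks getting three independent preps of each protein. Those replicates will convince examiners most, and you'll have two weeks left for follow-up and writing.

Use ICP-MS only to validate iron values for wild type and one or two key variants. Book the EPR now for week five, using those same proteins to check cluster type. Each tube needs roughly 250 µL at 100 µM, usually reduced anaerobically with dithionite, so grow dedicated larger preps.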